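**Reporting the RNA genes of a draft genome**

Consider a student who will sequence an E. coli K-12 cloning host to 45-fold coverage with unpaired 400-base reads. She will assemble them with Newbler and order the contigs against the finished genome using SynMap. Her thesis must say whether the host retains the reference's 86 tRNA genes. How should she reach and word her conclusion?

Such drafts show only about half the tRNA genes, even at this depth. She should therefore run one predictor, unchanged, on the reference, all contigs and the ordered sequence, and compare them by locus. If the usual pattern holds, she can safely write, "The undetected genes belong mainly to tRNA clusters and rRNA operons at contig breaks, probably because the reads do not span these repeats." Dropping "probably", or claiming deletion from the count, would go too far. She should report those loci as unresolved and search the raw reads before declaring any lost.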